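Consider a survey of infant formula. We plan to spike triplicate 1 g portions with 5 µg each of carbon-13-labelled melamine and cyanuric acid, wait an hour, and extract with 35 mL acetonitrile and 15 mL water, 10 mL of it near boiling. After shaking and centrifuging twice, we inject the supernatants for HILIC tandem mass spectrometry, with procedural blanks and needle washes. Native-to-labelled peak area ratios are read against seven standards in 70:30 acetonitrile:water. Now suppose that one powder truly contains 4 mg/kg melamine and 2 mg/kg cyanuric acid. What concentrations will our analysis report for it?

I'll start with what the detector responds to: ions with a particular retention time, precursor mass and fragment mass. My result depends on the ratio of native to labelled signal, so an error has to affect one more than the other.

Could milk proteins retain the compounds, or lactose and salts suppress their ionisation? Both could happen, and suppression may be substantial. But carbon-13 analogues extract and coelute with the native compounds, so even losing 80% of both signals leaves the ratio intact. At a nominal 80 and 40 ng/mL in the extract, I should still have measurable peaks, and solvent standards remain appropriate.

That cancellation requires the spike to mix with the native material, which makes me wonder about poorly soluble melamine cyanurate. If native crystals stayed in the pellet while the labels dissolved, I would read low. However, 2 µg of cyanuric acid can form only about 4 µg of complex. That is 0.4 mg/L in the hot water alone, or about 1.4 mg/L including the spikes. Its solubility is roughly a few mg/L in cold water and considerably higher in hot. Acetonitrile is a poorer solvent, but the final extract holds only about 0.3 mg/L, and once the labelled and native pools have mixed, later losses cancel. I would worry about this at much heavier contamination.

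What would I see if the powder contained neither compound? I would expect strong labelled peaks and only traces in the native channels. A dairy interference would have to match both retention and transition, at several ng/mL equivalent, to matter here. That is unlikely, and the blanks and washes cover reagent background and carryover.

I therefore expect native-to-labelled ratios near 0.8 and 0.4, and reported concentrations of about 4 mg/kg melamine and 2 mg/kg cyanuric acid, with no further recovery correction.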